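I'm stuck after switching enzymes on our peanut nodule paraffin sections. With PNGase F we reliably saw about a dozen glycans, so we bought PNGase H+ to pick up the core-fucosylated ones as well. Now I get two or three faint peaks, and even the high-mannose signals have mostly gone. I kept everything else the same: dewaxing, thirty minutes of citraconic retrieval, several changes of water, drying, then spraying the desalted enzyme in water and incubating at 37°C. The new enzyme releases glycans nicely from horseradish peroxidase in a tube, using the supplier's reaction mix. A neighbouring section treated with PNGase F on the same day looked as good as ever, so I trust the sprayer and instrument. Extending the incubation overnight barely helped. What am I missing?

You're most likely missing the acid, which your water changes wash out after retrieval. PNGase H+ works best at around pH 2.5 to 3 and has little activity near neutrality. The supplier's mix provides that in the tube, but desalted enzyme in water on a well-rinsed section has nothing to hold the pH down. PNGase F tolerates those conditions, which explains both your good neighbouring section and the loss of even the high-mannose signals.

Keep your usual retrieval, checking that the buffer is near pH 3, but skip the water changes and dry the slide directly in a desiccator. The residual buffer then keeps the section acidic. Spray the enzyme and incubate for two hours at 37°C in a sealed humid chamber. This may not be enough in every lab or tissue, so try it on one section alongside a rinsed neighbour.

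If the signal is still weak, check the pH of the supplier's mix and match it in your spray solution. I'd start with about 0.1% formic acid, adjust as needed, and add the enzyme just before spraying, comparing two hours of incubation with overnight.

Before using more sections on that, digest horseradish peroxidase in three tubes, with stock enzyme in the supplier's mix, desalted enzyme in that mix, and desalted enzyme in water. Then follow the result:

- If only the water tube fails, pH is the explanation, and you can go ahead with the acidified spray.
- If both desalted tubes fail, you're losing enzyme or activity during desalting. Exchange it freshly into dilute acidic buffer using a low-binding device, and check recovery.
- If all three work, the tissue may still be pulling the pH up, so acidify anyway before increasing the enzyme dose.

Formic acid can evaporate during spraying, so include a dried spot of denatured peroxidase beside the section as a control. If that digests poorly, put the same dilute acid in the humid chamber, or try a few millimolar citrate at the working pH. Citrate stays put but can suppress ionisation, so use as little as works.

Look for the main peroxidase glycan at m/z 1211.4 as the sodium adduct, since seeing it in the nodule too would show core-fucosylated release. If on-tissue digestion stays weak, image with PNGase F and digest scraped adjacent sections with H+ in a tube.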